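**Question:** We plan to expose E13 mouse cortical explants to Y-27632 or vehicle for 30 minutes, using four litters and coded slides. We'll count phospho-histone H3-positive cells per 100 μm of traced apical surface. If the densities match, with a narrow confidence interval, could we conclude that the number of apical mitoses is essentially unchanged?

**Best answer:** Scoring bias would be most people's first objection, but your coded slides cover that. You are also dividing by something a cytoskeletal drug might change, and a misbehaving divisor can conceal a real effect. In protein interaction screens, for instance, overcorrecting for expression buries true binding partners.

For that to happen here, the surface must expand or shrink. Nocodazole can lengthen it 1.2–1.3-fold and cut density about 20%. Since labs' findings differ, its users should measure the expansion and multiply density by it.

Your drug, however, is Y-27632, which prevents curling in this tissue while leaving apical endfeet essentially the same size. A traced 100 μm therefore samples equivalent tissue in both groups. Compare the raw densities, and report no appreciable change in apical mitoses at 30 minutes.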